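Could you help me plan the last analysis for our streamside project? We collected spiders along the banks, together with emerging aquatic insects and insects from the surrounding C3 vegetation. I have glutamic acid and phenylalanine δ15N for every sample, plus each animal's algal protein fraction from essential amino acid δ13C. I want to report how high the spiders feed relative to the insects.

Plan on giving the spider's own feeding step a separate term. Spiders seem to add only about 1.9‰ to the glutamic acid minus phenylalanine difference (D), whereas the standard equation expects 7.6‰ and would place them about 0.75 too low.

From each algal fraction f, calculate β = 3.4f − 8.4(1 − f). Then obtain trophic positions as follows:

Spiders: TP = 2 + (D − β − 1.89) / 7.64

Insects: TP = 1 + (D − β) / 7.64

Evidence for the spider constant is thin, so check that spiders land about one level above their diet-weighted prey.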